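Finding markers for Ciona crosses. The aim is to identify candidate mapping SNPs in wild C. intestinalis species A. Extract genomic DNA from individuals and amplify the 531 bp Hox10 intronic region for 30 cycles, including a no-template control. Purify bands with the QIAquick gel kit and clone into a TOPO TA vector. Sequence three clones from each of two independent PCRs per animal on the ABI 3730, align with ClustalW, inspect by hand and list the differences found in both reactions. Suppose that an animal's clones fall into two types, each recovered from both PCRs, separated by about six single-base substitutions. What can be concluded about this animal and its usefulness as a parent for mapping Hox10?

The animal is heterozygous at this Hox10 region and is a useful mapping parent. The two clone types represent its two alleles, and the roughly six substitutions are good candidate SNPs for following them through a cross.

Polymerase error deserves a thought, because each clone preserves any mistakes in a single amplified molecule, and 30 cycles with Taq can leave an occasional change in a fragment this long. However, those errors fall at scattered positions. To explain this result, the same six changes would have to arise together in two independent reactions, which is not credible. Six differences in 531 bp also amount to about 1.1% divergence, an ordinary figure for two alleles in wild Ciona, which is highly polymorphic.

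The SNPs are so close together that they will almost always be inherited as a block, so treat them as one marker with two haplotypes. Choose a convenient site to score, either by direct sequencing or by digestion if it alters a restriction site. Genotype prospective mates and preferably use one that is homozygous there. About half the offspring should receive each haplotype from the heterozygous parent, and the inherited allele can be identified in every one. Its co-segregation with a phenotype or another marker segregating from that parent then measures linkage to Hox10.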